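When two claimants depend on one limited supply, the loser can look worse than it is.

Software that grades assembled transcripts shares out sequencing reads as evidence. An accurate sequence contained in a longer one can lose all its reads to that neighbour and get the lowest score, although nothing in it is wrong.

In an iodine-driven guanidine synthesis, a secondary amine is meant to capture a reactive intermediate. The base tetramethylpiperidine captures it too, forming side products and cutting the yield. One case is bookkeeping and the other chemistry, but both results depend on who else is collecting.

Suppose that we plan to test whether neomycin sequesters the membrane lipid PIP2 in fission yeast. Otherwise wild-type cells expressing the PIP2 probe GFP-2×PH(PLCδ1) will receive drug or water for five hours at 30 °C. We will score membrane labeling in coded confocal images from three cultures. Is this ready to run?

The measurement uses the very material that the treatment must occupy, and a firmly bound occupant can exclude a newcomer. PIP2 corresponds to the reads or the intermediate, the probe to the longer sequence or the base, and neomycin to the loser. Persistent labeling could get an active compound dismissed.

The chemist can change bases, but our imaging needs its probe. In budding yeast, where the probe withstands hours of neomycin, probably by outcompeting it, partial PIP2 depletion exposes the effect. In fission yeast this is a suspicion, so add these checks before running.

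1. Express an inducible PIP2-consuming enzyme, trying myristoylated PI3K p110α first, alongside a kinase-dead control.
2. Adjust induction until the active enzyme alone gives intermediate labeling.
3. Score both strains with and without drug, counting over 100 cells per group in three experiments. Sequestration should cause a larger drop with active enzyme.
4. In probe-free cells, test whether weaker, soluble p110α increases growth inhibition by the drug.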